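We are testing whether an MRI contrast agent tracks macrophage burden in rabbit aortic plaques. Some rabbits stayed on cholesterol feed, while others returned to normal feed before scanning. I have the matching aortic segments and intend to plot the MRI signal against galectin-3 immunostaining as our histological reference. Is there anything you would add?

Make RAM11 your reference for total rabbit macrophages. Galectin-3 marks only some of them, and that share rises after cholesterol withdrawal. Its staining could stay level while macrophages decline, making an accurate contrast agent look wrong.

Stain for both markers and nuclei in three to five sections per rabbit, counting across the entire plaque. Plot the MRI signal against RAM11 content. Then divide double-positive cells by all RAM11-positive cells for each animal, and report this fraction separately, by diet, as a measure of phenotype.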